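In Arabidopsis, a transgene driven by the 35S promoter can be strongly expressed on normal medium yet lose much of its transcript under salt, across independent lines. Screening only unstressed seedlings misses this drop, so you can wrongly dismiss a protective gene.

If you test overexpression lines for stress tolerance, measure the transcript with and without the stress before interpreting the phenotype. A drop across lines makes a negative result inconclusive.

When this drop occurs, lines carrying the native sequence can germinate worse than wild type on salt. Lines recoded at a predicted microRNA site can keep their transcript on moderate salt, and germinate about three times as well as wild type on high salt. Native versus recoded is not a like-for-like comparison, because separately made and assayed lines can also differ in insertion site, seed batch and starting expression.

Transcript loss is the likely reason the protection is hidden, although it does not explain germination below wild type. A salt-induced host microRNA is one possible cause of the loss, and transgene silencing unrelated to that microRNA is another.

1. Grow wild type and at least three independent lines on control and stress media, with three biological replicates each.
2. Match the assay's dose, stage and timing, for example harvesting at 48–72 hours on 100 mM NaCl for germination.
3. Run qRT-PCR with reference genes that stay stable under the stress, and calculate ΔCt = Ct(transgene) − mean Ct(references).
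4. Calculate retention = 2^−(ΔCt under stress − ΔCt in control). A value near one means stable expression. Judge any drop against the variation among replicates.
5. If some lines hold their expression, first try those with the lowest ΔCt under stress.
6. If all lines drop, test an unrelated reporter with the same promoter and terminator. A falling reporter points to those shared elements, while a stable one points to your transcript.
7. If the reporter is stable, search your transcript for sites complementary to the host's stress-induced microRNAs, disrupt them with synonymous changes and make new lines. Recoding is workable, but not shown to beat other remedies. Assay native, recoded and wild-type plants together under both conditions.

The drop is known for the willow transcription factor SmAP2-17 in Arabidopsis Col-0 on 100 mM NaCl. Check before relying on steady expression with other genes, promoters, hosts or stresses. Screening on normal medium is still right for phenotypes scored without stress, and lines that hold their expression can be interpreted as usual.

By default, measure expression under the assay's own stress, report retention beside the phenotype, and call a gene ineffective only when its transcript persists.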